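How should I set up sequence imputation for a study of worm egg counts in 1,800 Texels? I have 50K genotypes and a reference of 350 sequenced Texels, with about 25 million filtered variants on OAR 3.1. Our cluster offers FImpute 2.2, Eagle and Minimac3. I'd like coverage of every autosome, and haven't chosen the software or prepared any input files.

Start with how unevenly the work is shared among your markers. Any method that fills gaps needs enough known points to tell the candidates apart. It can have plenty overall and still run short in the most complicated places.

In sheep, those places pair sparse array coverage with unusually dense sequence variants, probably because of duplications, misassembly or extreme polymorphism. They impute badly even in completed runs, so you could overlook a resistance locus. In FImpute, a few megabases like this can also bring down the whole chromosome.

Whichever program you choose, first count markers and variants in 1-Mb bins and flag those that stand out from their chromosome's median.

For FImpute, strip 70–74 Mb of chromosome 10 from reference, targets and map, and renumber. Leave other flagged regions in, removing a chromosome's worst block only if it aborts. Mark the major histocompatibility complex, around 25–28 Mb on chromosome 20, which matters for your trait and imputes poorly.

If you can afford more computation, Eagle followed by Minimac3 should finish without cuts. The chromosome 10 block will still be inaccurate, so start by keeping variants with R² above 0.4.

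Either way, cross-validate by bin, doubt associations where correlation is below about 0.7, and list anything removed as untested.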